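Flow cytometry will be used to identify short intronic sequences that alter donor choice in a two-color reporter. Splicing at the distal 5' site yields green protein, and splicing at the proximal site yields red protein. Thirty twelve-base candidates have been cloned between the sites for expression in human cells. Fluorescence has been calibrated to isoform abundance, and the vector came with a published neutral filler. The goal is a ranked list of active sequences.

Rankings will be anchored to nine unrelated twelve-base controls. A filler picked to avoid exonic signals may still include an intronic element that represses the proximal donor. Normalizing to it would erase equally strong repressors, however many cells were counted.

1. Check the filler and each control, junctions included, against complete families of conserved intronic motifs, exonic enhancers and exonic silencers.
2. Measure every construct in three transfections, since motif searches overlook some active sequences.
3. Calculate distal use as green / (green + red) from calibrated signals.
4. Reassign controls that have a motif and the shift it predicts, documenting each case. Plot unexplained outliers with the others.
5. Rank candidates by their distance from the remaining controls' average, and apply a t test at p below 0.01 with transfections as replicates. Show the spread among controls beside each effect.
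6. Mark suppressors that also pass against the most suppressive remaining control.

The filler's bias cannot be reliably predicted from other reporters, so its offset from the panel will be reported directly.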